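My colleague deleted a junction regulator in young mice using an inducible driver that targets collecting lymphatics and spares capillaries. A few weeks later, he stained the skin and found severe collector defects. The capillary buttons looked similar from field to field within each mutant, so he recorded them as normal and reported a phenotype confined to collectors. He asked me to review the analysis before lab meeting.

The customary approach treats untargeted vessels as unaffected, which overlooks their drainage connections. Collector disruption alone can disarrange buttons in spared capillaries in as little as two weeks. His fields could all look alike because all are abnormal.

He should measure button length, spacing and orientation against matching capillaries from tamoxifen-treated control littermates, with each mouse as one replicate. Deleting throughout the lymphatics would not settle whether any defect is local. Evidence for this spread is limited to juvenile ear images, so his own comparison must decide whether "confined" stays.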